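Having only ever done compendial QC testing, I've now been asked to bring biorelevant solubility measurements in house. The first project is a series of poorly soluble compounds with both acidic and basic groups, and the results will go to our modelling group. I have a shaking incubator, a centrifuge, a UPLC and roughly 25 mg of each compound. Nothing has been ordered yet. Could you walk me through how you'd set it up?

I'd set up a small shake-flask method at 37 °C in FaSSGF (pH 1.6), FaSSIF (6.5) and FeSSIF (5.0), plus matching blank buffers so the modellers can separate ionisation from bile solubilisation. Agree media versions with them first, and ask whether they need measured pKa values.

For lipophilic zwitterions, fatty acids missing from these media may shift solubility either way and skew food effect predictions. Check one or two compounds with added oleic acid and cholesterol (respectively 0.53 and 0.027 mg/mL in FaSSIF, 6.5 and 0.72 in FeSSIF). If results differ, have the modellers fit the standard and supplemented pairs separately.

Order ready-made biorelevant powder, both lipids, buffer ingredients, 2 mL glass vials and a micro pH electrode. Let FaSSIF stand for two hours after preparation, and use the media within 48 hours. Practise on a drug with published values, such as dipyridamole.

Add about 1 mg of compound to 1 mL of medium in duplicate, which uses 12 mg (16 with supplemented media) and leaves enough for repeats or extra pH points, starting with both fed media at 6.5. Shake, sample at 4 and 24 hours, and continue to 48 if the concentration is still changing. If everything dissolves, as it may in acid or fed media, add more solid or report a lower limit.

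Centrifuge at about 15,000 g for 10 minutes at 37 °C, then immediately dilute the supernatant in methanol or acetonitrile to prevent precipitation. If solid floats or your centrifuge can't stay warm, use warmed filters after checking recovery. Run medium blanks and spikes, and finish each gradient with a strong wash to clear lecithin.

Always report final pH, because these compounds can shift it, and save the pellets for XRPD in case the solid form has changed.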